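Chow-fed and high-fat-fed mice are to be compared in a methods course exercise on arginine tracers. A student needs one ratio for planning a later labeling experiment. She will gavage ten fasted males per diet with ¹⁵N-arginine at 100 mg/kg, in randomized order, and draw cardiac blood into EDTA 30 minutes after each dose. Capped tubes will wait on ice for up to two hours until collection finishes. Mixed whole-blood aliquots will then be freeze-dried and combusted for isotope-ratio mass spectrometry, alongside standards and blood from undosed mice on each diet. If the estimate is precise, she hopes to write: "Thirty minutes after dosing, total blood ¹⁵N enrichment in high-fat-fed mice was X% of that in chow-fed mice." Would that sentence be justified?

Combustion followed by isotope-ratio mass spectrometry registers the proportion of ¹⁵N in all the nitrogen of the dried sample, whichever molecules carry it. The proposed sentence has to be judged against that quantity.

The two hours on ice look worrying at first, because blood cells and arginase can continue to take up and degrade arginine. However, the resulting ornithine and urea stay in the capped tube, and a mixed whole-blood aliquot includes both cells and plasma. Label could escape as ammonia during drying, but the main products are nonvolatile, and cold blood should convert very little of the label to ammonia. Randomized order also spreads the waiting time across diets.

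The label might instead be swamped by blood protein. The dose supplies about 0.6 µmol of arginine per gram of mouse, against roughly 2 mmol of nitrogen per millilitre of blood. Even with one labeled atom and only a tenth of the evenly distributed concentration reaching blood, the shift would be about 7 per mil, well above ordinary instrument precision of a few tenths. Nitrogen from EDTA amounts to around one percent or less of the total at usual concentrations, too little to matter.

The diets could differ in natural ¹⁵N abundance, which would mimic a difference in labeling. Undosed mice on each diet cover this, since enrichment is the excess over the corresponding baseline.

Heavier high-fat-fed mice would receive more tracer relative to lean mass, and they may also differ in gastric emptying, clearance or hemoglobin concentration. Any of these could move the ratio, and they would undermine a claim about arginine absorption or metabolism. Her sentence makes no such claim. They are part of what determines total blood enrichment at this dose and time, which is the number she wants for planning. Scatter between animals will show up in the confidence interval, and she has already made the statement conditional on precision.

The sentence would be justified, and she should proceed as planned.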